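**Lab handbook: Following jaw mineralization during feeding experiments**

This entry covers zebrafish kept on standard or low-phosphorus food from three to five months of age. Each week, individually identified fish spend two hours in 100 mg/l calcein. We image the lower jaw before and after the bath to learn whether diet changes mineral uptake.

1. Anesthetize each fish and map its breeding tubercles from below and from the side, using reflected light and fluorescence. Both sexes can carry a disc and a row on each side of the jaw, and their dead, keratinized caps stain.
2. Log spawning, because it promotes cap shedding. Fluorescence vanishes within a day and needs 7–14 days to return, so whole-jaw readings can fall and rise without any bone change.
3. Acquire confocal stacks from skin to dentary at constant settings. Include reflection to locate the surface.
4. **Mask the epidermis in every stack before projecting.** This matters most, since no baseline subtraction removes a fluctuating skin signal. Orthogonal views reveal tubercles as superficial hollow cones.
5. Select bone by landmarks, avoiding overlying tubercles because they may block light.
6. Compute (mean bone − mean background) / mean fluorescent reference to allow for instrument drift. Report the increase after staining.
7. Verify the masks against endpoint cryosections and the dietary effect against micro-CT, because this correction rests on anatomical reasoning and still needs validation.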